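A drop of virus suspension kept wet on stainless steel for a day can lose nearly all its recoverable infectivity, depending on the virus and the steel. An antiviral coating judged against that metal may therefore appear useless, although comparison with plastic would show the coated article to be active.

L-glucose sets a similar trap. Nematodes cannot metabolise it, so it serves as an osmotic control for ordinary glucose, yet it can trigger some of the same responses. Water and sorbitol controls expose this. The mechanisms differ, but each blank does part of the treatment's work.

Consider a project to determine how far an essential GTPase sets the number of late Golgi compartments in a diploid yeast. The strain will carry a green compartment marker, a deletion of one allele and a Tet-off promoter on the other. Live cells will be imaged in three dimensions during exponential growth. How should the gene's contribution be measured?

The handiest reference, the same strain without drug, is itself the product of an intervention. Whatever such a reference has already lost is omitted from the result. Promoter replacement and allele deletion thus correspond to the steel or the L-glucose: if they reduce compartment number, repression reveals only the remainder, and most of the gene's role may be missed.

Unrepressed strains of this kind can be partial loss-of-function mutants while growing and transcribing normally, though how often is unknown. Two further references are needed: the marked wild-type parent and, to establish the cause of any deficit, a native-promoter add-back. Choose a doxycycline dose that lowers the transcript while largely sparing growth, and image all three strains with and without it. Report the untreated-to-parent ratio, the repressed-to-untreated ratio and their product, the total effect. Assign a baseline deficit to the gene when the add-back rescues it.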